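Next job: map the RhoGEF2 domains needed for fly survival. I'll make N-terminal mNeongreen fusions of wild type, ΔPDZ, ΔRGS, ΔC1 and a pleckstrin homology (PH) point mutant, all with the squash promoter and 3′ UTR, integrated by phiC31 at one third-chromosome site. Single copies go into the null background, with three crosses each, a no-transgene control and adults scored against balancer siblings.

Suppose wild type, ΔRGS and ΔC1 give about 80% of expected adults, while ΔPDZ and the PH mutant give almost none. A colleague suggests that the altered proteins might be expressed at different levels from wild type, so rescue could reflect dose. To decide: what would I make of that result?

Your colleague's concern is reasonable in principle, because a deletion or substitution can destabilise a protein. However, you have already removed the main sources of variation in dose. The constructs share a promoter, 3′ UTR, tag, landing site and copy number, so their transcription should be very similar. What remains is chiefly a difference in folding or turnover.

For that to explain the result, both ΔPDZ and the PH mutant would have to fall from a level supporting about 80% survival to one supporting almost none. The wild-type transgene rescues well, and flies tolerate a single endogenous copy, so I would expect this to need a substantial loss of protein, roughly severalfold, although the exact threshold is unknown. Cleanly removing a modular domain or changing a surface residue usually doesn't do that, and the two other deletions are evidently tolerated. A buried PH substitution would deserve more suspicion. Your tag makes this easy to check by imaging and blotting heterozygous carriers, which survive whichever construct they have. Compare total protein, since lost cortical signal could be the functional defect itself.

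Conversely, expression from the squash promoter might compensate for a partial defect in ΔRGS or ΔC1. That could hide a subtle contribution, but it would not alter the finding that the protein can support survival without either domain.

I would read the result as showing that the PDZ domain and the PH function disrupted by your mutation are needed for survival to adulthood, while RGS and C1 are individually dispensable under these conditions. Dose is an unlikely explanation, and roughly comparable full-length protein levels would answer your colleague. Keep the claim to zygotic rescue, because heterozygous mothers supply normal RhoGEF2 to the egg, so these crosses don't establish which domains are needed in the early embryo.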